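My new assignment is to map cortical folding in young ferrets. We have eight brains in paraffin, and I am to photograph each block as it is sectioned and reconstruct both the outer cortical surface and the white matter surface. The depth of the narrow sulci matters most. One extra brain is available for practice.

Each picture of a wax block combines light reflected at the cut with light scattered back from inside. Viewed squarely, deeper folds show through and could fill in my sulci. At Brewster's angle, arctan(n) or about 57° from normal, the s-polarized reflection isolates the face. Unfortunately, it mainly shows knife tracks, probably because the wax's shine swamps the tissue signal.

So that geometry is only my starting point, with a broad lamp opposite the camera and a polarizer passing s. Once both tissue types are exposed, I will raise just the lamp by a few degrees and tilt it toward the block. I will try several heights and fix it where contrast is best before buried folds emerge. Leftover stripes can be filtered later. Only then will I decide from anatomy which shade is white matter, since the order can reverse.

I will correct foreshortening with a photographed grid. This lighting has had little testing, so the practice brain's sulci must match its stained sections before I continue.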